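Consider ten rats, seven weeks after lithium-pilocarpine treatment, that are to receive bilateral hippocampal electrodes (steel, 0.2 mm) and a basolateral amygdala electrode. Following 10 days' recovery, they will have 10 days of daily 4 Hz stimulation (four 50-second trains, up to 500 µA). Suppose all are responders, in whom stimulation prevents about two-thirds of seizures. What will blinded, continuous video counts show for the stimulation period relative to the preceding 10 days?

The obvious expectation is that seizure counts will fall to about one-third of their previous level. A rat with 30 seizures in the preceding 10 days would have about 10 during stimulation.

What could undo this is that the comparison period is also the recovery from surgery. Anaesthesia and small lesions in the hippocampus or amygdala can suppress seizures, while tissue irritation can provoke them. A temporarily low baseline would make stimulation look weaker, and a temporarily high one would make it look stronger.

The size of that shift can be roughly bounded. To hide a two-thirds reduction, surgery would have to cut seizures to one-third of their usual rate across the whole baseline and then stop acting just as stimulation began. Acute effects of anaesthesia and insertion are more likely to be concentrated in the first few days. If surgery abolished seizures for two days, our example rat would have 24 at baseline and 10 during stimulation, a fall of about 58%. If it doubled them for two days, the counts would be 36 and 10, a fall of about 72%. Both leave a large reduction. Any lasting effect of the electrodes is present in both periods and largely cancels, and 0.2 mm wires damage little tissue compared with the widespread injury already left by status epilepticus.

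Seizures in this model also cluster, so individual rats will scatter around the expected value. Ten days of continuous recording in each of ten animals will smooth much of that variation, and blinded scoring treats the two periods alike.

The obvious expectation therefore holds. The video counts should show a clear group reduction of roughly two-thirds, with seizures during stimulation running at about one-third of the preceding rate.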